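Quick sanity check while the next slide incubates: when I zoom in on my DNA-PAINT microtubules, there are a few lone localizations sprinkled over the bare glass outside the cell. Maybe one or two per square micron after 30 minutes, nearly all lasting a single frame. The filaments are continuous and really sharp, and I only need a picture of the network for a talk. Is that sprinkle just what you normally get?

Yes, that's normal, and one or two localizations per square micron over 30 minutes is a very clean background. They are mostly imager strands briefly touching the glass, plus the occasional noise peak that clears the detection threshold. With sharp, continuous filaments, there's no reason to change anything for the next slide.

For the talk, they will probably be invisible at whole-cell scale. If they show in a zoomed view, raise the display minimum slightly, or apply a gentle local density filter and check that the faintest filaments survive. Export at the projector's resolution with a scale bar, and render with a little extra blur so the thin filaments remain visible from the back of the room.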